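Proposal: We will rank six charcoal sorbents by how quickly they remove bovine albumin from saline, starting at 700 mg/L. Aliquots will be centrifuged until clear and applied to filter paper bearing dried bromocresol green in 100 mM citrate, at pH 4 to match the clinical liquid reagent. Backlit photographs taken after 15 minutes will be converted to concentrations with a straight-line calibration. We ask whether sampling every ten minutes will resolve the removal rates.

Review: Charcoal fines could darken the spots, but clearing the aliquots takes care of that.

The useful sampling interval depends on the smallest change the assay can see, and the assay's settings have been carried from a liquid to a dried support without a test. Indicators on paper can respond best at a different acidity from the one used in solution, and extra buffer can make matters worse. There is no agreed explanation, so the best settings must be found by measurement.

In this proposal, pH 4 is likely to shrink the colour difference between successive aliquots, making distinct sorbents look alike. The 100 mM citrate is also likely to curve the calibration. Forcing a straight line through it would distort the removal curves, and more frequent sampling would not repair that.

I recommend fixing the assay before the schedule. On filter paper, bromocresol green at pH 5 can give two to three times the slope obtained at pH 4, whatever its solution pKa suggests about the blank. Begin with 2.5 mM dye in 10 mM citrate, and run triplicate red-channel calibrations at pH 4, 5 and 6 on one occasion. Be wary of pH 6, which can be steeper still but is linear only over roughly 300–750 mg/L, a range your better sorbents may soon leave. Then space the samples so that the expected fall between them comfortably exceeds the scatter of the retuned assay.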